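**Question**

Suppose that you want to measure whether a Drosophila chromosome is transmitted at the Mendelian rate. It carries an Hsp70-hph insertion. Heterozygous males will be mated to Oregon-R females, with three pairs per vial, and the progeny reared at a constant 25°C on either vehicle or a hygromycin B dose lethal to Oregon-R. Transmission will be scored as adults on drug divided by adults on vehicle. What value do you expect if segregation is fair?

**Model answer**

The design treats survival as proof of inheritance, although the protective gene has an inducible promoter left in its resting state. Inheriting such a gene does not guarantee making enough of its product. Resting expression varies with genomic position, and an amount sufficient for one task may be inadequate for another.

Here the ratio equals the transmission rate multiplied by the fraction of carriers that withstand the drug. Fair segregation gives 0.5 only if nearly all of them do. Basal Hsp70 activity can suffice against G418, puromycin and blasticidin, but hph can fail without induction, probably through insufficient expression. I would therefore expect a value below 0.5, possibly far below, which could be mistaken for segregation distortion. The size cannot be predicted, since the evidence rests on one insertion.

Both drug and vehicle vials should receive 30 minutes at 37°C, beginning 24 hours after setup and repeated on days 3, 5 and 7. Beforehand, test carriers and Oregon-R across doses, with and without heat, in four vials per condition. Use PCR on the vehicle-reared progeny to establish how many carriers there were to lose. Adopt the lowest dose that removes all non-carriers without appreciably reducing carriers. Only then should fair segregation give about 0.5.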